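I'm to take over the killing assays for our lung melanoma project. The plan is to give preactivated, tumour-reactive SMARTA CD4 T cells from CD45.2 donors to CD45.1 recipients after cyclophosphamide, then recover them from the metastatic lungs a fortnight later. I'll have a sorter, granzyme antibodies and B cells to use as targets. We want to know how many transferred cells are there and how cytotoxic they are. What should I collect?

The sort gate matters most. Many donors in these lungs will have no CD4, and those cells more often contain granzymes A and B and are better at killing peptide-loaded B cells ex vivo. Sorting on CD4 would shrink my count and send the better killers to waste.

First, I'll save a purity and CD4 measurement of the inoculum. Second, I'll prepare the lungs without CD4 enrichment. Third, I'll take every live CD45.2-positive cell, with untransferred recipients showing me where the boundary belongs. Only then will I divide by CD4, reading the proportions from unstimulated material.

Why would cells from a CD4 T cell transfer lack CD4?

That hasn't been settled. Donors might lose it, or negative T cells already in the inoculum might outgrow the others. Intracellular staining shows no concealed store. In culture, strong anti-CD3 stimulation gives a negative minority and weaker stimulation gives almost none, which makes antigen load a possible contributor in the mouse. My gate has to include them in any case.

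Fourth come the identity checks. I'll compare digested with undigested splenocytes, because enzymes can remove CD4. The negative donors should express TCRβ, respond to their peptide and be free of CD8, B-cell, NK, myeloid and erythroid markers. I'll also stain permeabilised cells for CD4. None of this will tell me their origin.

Fifth, I'll sort both subsets. Each goes onto a 1:1 mix of differently labelled, MHC-II-positive B cells bearing cognate or irrelevant peptide, at ten effectors per target for 16 hours. With R as the ratio of surviving cognate to irrelevant targets, percentage killing is 100 × (1 − R with effectors / R without effectors).

This won't show that either subset kills melanoma or is needed to control it. I'll book a two-way sort, report killing for each subset, and give counts and granzymes for both and for the total.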